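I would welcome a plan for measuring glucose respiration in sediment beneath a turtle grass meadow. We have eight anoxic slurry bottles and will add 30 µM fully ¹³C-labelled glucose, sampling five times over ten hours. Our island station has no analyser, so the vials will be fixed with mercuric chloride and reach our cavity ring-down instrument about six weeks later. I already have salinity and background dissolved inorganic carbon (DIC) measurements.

Ordinarily you would trust the poison and regress labelled DIC against time. Yet even about 4 mM mercuric chloride may leave cells respiring glucose during storage, so you need independent evidence of glucose consumption.

1. Withdraw 5 ml each time, including zero, replacing it with nitrogen.
2. Freeze 2 ml at once, unpoisoned, at −20 °C or below, and ship it frozen.
3. Seal 3 ml in a nitrogen-flushed vial with at least 50 µl of saturated mercuric chloride. Treat the waste as hazardous.
4. Quantify labelled and native glucose in the frozen portions by gas chromatography–mass spectrometry. Acidify the vials with 50 µl of 20% phosphoric acid and measure their CO₂.
5. Most importantly, require [DIC] × (sample − natural ¹³C atom fraction) ≤ 6 × (initial − remaining labelled glucose). Omit and report violations larger than combined measurement error. Small failures may still pass.
6. Fit the remainder, correcting for withdrawals, headspace and dilution, and divide by the glucose pool's labelled fraction.

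No dose is known to work everywhere. Beforehand, add label to fixed slurry water and compare immediate readings with six-week readings. If excess ¹³C rises, improve fixation or ship sooner.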